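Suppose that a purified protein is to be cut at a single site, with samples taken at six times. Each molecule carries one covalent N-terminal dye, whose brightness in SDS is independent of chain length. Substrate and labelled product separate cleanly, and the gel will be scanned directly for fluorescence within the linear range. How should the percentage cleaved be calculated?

The task involves comparing a protein's signal with that of its fragment, which is valid only if they give equal signal per molecule. On a Western blot they may not. An antibody can strongly favour either form although both retain its epitope, making cleavage appear too high or too low.

That problem belongs to immunodetection, and this assay has neither antibody nor membrane. Every uncut molecule puts one dye in the upper band, and every cut molecule puts one equally bright dye in the lower.

The usual calculation therefore applies. Subtract background, divide the product's fluorescence by the sum of both bands, and multiply by 100.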